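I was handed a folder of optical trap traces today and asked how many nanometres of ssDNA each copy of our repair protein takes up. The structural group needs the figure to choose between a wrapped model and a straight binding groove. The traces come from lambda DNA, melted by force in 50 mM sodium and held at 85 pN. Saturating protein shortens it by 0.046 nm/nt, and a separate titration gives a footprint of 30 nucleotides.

A quick multiplication would give 1.4 nm per protein and could send them modelling a wrap that does not exist. Nobody removed the complementary strand. If our protein ties that slack strand to the loaded one, each bears 42.5 pN, and the tether shortens through elasticity alone.

I can estimate this with x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until I have our own bare fit, I will use L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. Then x(85) − x(42.5) is about 0.049 nm/nt, enough to explain everything in the folder.

That only implicates coupling, so I need a real single strand. I will request a construct nicked twice on one strand, overstretch it to shed that segment, check the bare elasticity, and repeat at 85 pN in this buffer. Binding and washout rates will tell me whether a small signal merely reflects low occupancy. I also need lower forces, since 85 pN could suppress real wrapping. Until then, I cannot give the modellers a length per protein.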